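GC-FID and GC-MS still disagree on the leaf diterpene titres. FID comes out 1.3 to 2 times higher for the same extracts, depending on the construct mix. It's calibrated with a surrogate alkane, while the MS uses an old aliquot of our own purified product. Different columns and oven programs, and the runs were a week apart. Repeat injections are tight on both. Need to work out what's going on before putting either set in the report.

My best bet is something co-eluting with the product on the FID, possibly on top of a calibration offset. A wrong standard alone should give a constant ratio, so it can't explain the dependence on construct mix.

I'll start by plotting the ratio against titre. If it tracks the mix, I'll look for an interfering peak, such as geranylgeraniol or a product isomer, using full scans and leaves with boosters but no synthase. If this is taxadiene in benthamiana, I'll check any HMGR or tHMGR mixes first, since they raise a host compound that elutes just ahead of it on HP-5ms. It shares m/z 272 and 122, so it can inflate MS titres too, but 218 and 203 give it away. A slower ramp, around 3 °C per minute, should help separate an overlapping peak. If the ratio rises with titre, the MS is probably saturating, and fivefold dilution should narrow the gap.

For the offset, I'll run the old aliquot against fresh alkane on the FID. Solvent evaporation would have concentrated it and made the MS titres low, whereas degradation would make them high. The alkane should be good to roughly 10% for a diterpene hydrocarbon, while an oxygenated product needs an effective carbon number correction.

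Then I'll run high, middle and low extracts on both instruments on the same day, with a shared internal standard and fresh curves, which removes the week's gap. If they still disagree, I'll match the columns and programs.

I'll report FID if its peak proves clean, labelled as alkane equivalents. Otherwise I'll use MS, provided its quantifier ion is free of interference, recalibrated with fresh product checked by quantitative NMR.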